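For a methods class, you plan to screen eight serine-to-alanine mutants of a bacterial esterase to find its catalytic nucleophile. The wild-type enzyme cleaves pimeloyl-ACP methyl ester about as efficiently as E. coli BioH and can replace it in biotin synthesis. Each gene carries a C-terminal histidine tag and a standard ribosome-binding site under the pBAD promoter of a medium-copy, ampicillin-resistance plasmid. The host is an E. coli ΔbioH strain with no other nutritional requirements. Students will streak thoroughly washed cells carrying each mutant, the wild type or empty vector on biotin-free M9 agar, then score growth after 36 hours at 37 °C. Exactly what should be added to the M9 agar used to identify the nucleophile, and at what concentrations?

The obvious recipe contains glycerol, ampicillin and arabinose, but growth must distinguish an active enzyme from a nearly inactive one. E. coli needs only hundreds to a few thousand biotin molecules per cell, so very little esterase activity supports growth.

Replacing the nucleophile usually reduces activity by orders of magnitude, but the remaining active site may still promote slow hydrolysis. Strong induction from a multicopy plasmid could therefore let that mutant grow within 36 hours. The wild type would grow and the empty vector would fail, so neither control would reveal the problem.

Would omitting arabinose leave too little enzyme? That is unlikely, given BioH-like efficiency, a standard ribosome-binding site and multiple gene copies. Basal pBAD expression should suffice. Glucose would repress it further, risking failure of partly impaired mutants, so glycerol is the better carbon source. Glycerol also works whether or not the host can metabolize arabinose.

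Thorough washing limits biotin carryover, and the empty vector reveals any residual growth. The host needs no amino acids or vitamins, and casein hydrolysate could introduce biotin. A remaining risk is that a structural serine substitution destabilizes the protein and mimics loss of the nucleophile.

The plates should therefore contain 1× M9 salts and 1.5% purified agar, supplemented with 0.4% (v/v) glycerol, 2 mM MgSO₄, 0.1 mM CaCl₂ and 100 µg/mL ampicillin, with no arabinose, glucose or biotin. The wild type and most mutants should form isolated colonies, while the nucleophile mutant should resemble the empty vector. This outcome is likely, although adequate basal expression is an inference.

Before class, confirm that the uninduced wild type forms colonies by 36 hours, titrating arabinose upward from 0.0002% only if it does not. If several mutants fail, use an anti-His blot of soluble extracts from induced, biotin-supplemented cultures to identify unstable proteins.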